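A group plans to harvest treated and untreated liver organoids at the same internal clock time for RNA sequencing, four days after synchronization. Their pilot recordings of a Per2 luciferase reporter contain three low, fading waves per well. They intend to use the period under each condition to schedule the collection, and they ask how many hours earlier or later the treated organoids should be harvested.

The schedule depends on the period difference. A landmark in cycle n occurs at tₙ = t₀ + nτ + eₙ, where eₙ reflects waveform distortion. Three occurrences give an estimated period of τ + (e₃ − e₁)/2. That error differs between landmarks and survives replication when wells share it, so even a significant difference can have the wrong sign.

Therefore, calculate the treatment effect separately from peaks, troughs, rising crossings, falling crossings and a damped cosine fit. If directions agree, plan around their range. If significant effects conflict, the offset is unresolved, so harvest a time series.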